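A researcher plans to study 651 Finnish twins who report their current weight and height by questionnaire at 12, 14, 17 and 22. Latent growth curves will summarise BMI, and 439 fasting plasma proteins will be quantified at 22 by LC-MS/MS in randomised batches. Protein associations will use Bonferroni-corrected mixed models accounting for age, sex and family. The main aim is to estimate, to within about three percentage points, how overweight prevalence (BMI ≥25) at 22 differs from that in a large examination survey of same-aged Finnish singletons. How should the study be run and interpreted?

Let's start with the number we want, which is the difference between two proportions above a BMI of 25. On the twin side we have reported height and weight, and on the survey side we have measurements. Young adults tend to report slightly less weight and slightly more height. That barely disturbs their ranking, so the growth curves and protein associations remain useful, but it moves people across a fixed threshold.

How many would move? Take someone who is 175 cm and 77.5 kg, with a BMI of 25.3. Reporting 176 cm and 76 kg gives 24.5. As a rough estimate, average underreporting is 0.5 to 1 BMI unit, and around 7% of this age group lies within each unit near the threshold. We would lose about three to seven percentage points of prevalence, which uses up our entire tolerance. Twins would look leaner even if the populations were identical, and neither mixed models nor batch randomisation would reveal it.

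Now we check precision. At a prevalence of about 25%, 651 independent people give a 95% margin of roughly 3.3 points. Co-twins resemble each other, so our margin is probably nearer four, before adding the survey's uncertainty. We also need to ask who stayed for ten years and gave blood. If heavier twins dropped out more often, the gap grows in the same direction, which we can partly check against earlier questionnaires from the wider cohort.

As planned, then, we would probably exaggerate any twin deficit in overweight and miss the accuracy target. We should measure height and weight at the age-22 blood visit using the survey's protocol, standardise for sex and age, and use family-clustered intervals. A three-point margin needs roughly 1,100 to 1,400 measured twins. If measurement is impossible, we should compare against singleton self-reports collected similarly, or calibrate in a measured subsample and accept a wider interval. The uncorrected difference should not be read as an effect of being a twin.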